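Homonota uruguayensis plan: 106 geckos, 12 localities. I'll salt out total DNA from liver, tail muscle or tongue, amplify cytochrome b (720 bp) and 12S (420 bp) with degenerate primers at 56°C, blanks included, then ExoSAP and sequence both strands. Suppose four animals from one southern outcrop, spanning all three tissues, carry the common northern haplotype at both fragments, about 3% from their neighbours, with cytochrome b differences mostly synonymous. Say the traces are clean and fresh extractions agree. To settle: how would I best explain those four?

A misplaced haplotype raises the possibility that the degenerate primers amplified nuclear copies of mitochondrial genes. Such copies would have to outcompete far more abundant mitochondrial DNA in two separate reactions and three tissue types, without leaving mixed peaks. They would also have to match the living northern haplotype across 1,140 bases. That combination is very unlikely, and the mostly synonymous differences fit a functional gene.

Contamination is similarly improbable given clean blanks and agreeing fresh extractions. Re-extraction would not expose a locality labelling error, so the four deserve a quick check against vouchers and field records.

Retained ancestral polymorphism could put lineages 3% apart in one region. However, long-separated northern and southern copies should acquire their own mutations, at roughly one difference per 50,000 years over this length. An exact match confined to one outcrop favours a more recent arrival.

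The four are best explained as carriers of real northern mitochondria, brought south relatively recently by at least one female, through natural dispersal or human transport, perhaps with stone. Because both fragments are inherited as one maternal locus, nuclear markers are needed to go further. A southern nuclear background would indicate introgression, while a northern one would indicate recent immigrants or an unmixed colony.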